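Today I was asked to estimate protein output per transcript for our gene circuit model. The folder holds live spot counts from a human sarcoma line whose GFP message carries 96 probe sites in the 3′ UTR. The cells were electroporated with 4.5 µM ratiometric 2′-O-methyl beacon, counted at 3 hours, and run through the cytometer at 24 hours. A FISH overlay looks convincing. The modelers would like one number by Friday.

Dividing GFP by spots assumes that both describe undisturbed cells, and at 4.5 µM I cannot assume that. Such loading can drive up message and protein over a day. The errors need not cancel, especially with measurements taken 21 hours apart. Nor does the overlay help, because surplus transcripts would appear in both channels.

Too little is known to borrow a correction factor, so I need new measurements.

First, I will request a 0.05-5 µM loading series plus cells pulsed in buffer alone, with RT-qPCR and GFP cytometry at 3 and 24 hours. That tells me which doses alter expression.

Next, I will have parallel wells fixed at 5 hours for coding-region FISH and plot matched spots over total FISH spots against dose. I want the first dose on the flat part that also leaves expression alone, likely 0.4-0.8 µM.

At that dose I will remeasure spots and background-subtracted GFP together at 3 hours and take the ratio, allowing for missed transcripts. Any number I send before then must be marked provisional.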